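Disabling something often only weakens it, and the remnant can spoil a baseline.

Speech researchers use software to remove the natural variation from vowels that speakers hear through headphones. Even at a setting of zero, much of it remains, probably because processing errors rival such small deviations. Speech corrections that persist can then wrongly seem independent of hearing.

In magnetic resonance imaging of faint deuterium signals, room lights can add radio noise while switched off, probably because their power supplies stay live. Flicking the switch changes little, so the lighting seems innocent. The proper reference is the circuit cut at its breaker.

Both comparisons mistake a nominal zero for a real one.

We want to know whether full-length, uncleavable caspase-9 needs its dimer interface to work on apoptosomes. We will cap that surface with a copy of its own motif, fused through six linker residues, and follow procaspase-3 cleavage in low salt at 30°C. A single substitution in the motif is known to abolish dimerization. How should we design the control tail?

Borrowing that substitution would make a small change our zero, although weakened binders still occupy a site when concentrated enough. The mutation is our wall switch, and the tether supplies the concentration. Moreover, a mutant dimer has two damaged faces, whereas a mutant tail meets an intact one. Under these conditions that tail inhibits fully, probably through residual binding, so a specific block would resemble fusion damage.

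Use a scrambled tail instead, and don't expect this strongly dimerizing form to displace a point mutant, since it may also grip the tail harder. Keep the composition and linker, moving the contact residues out of register. Compare unfused, native-tail and scrambled proteins at equal concentrations on apoptosomes in the same buffer. Accept specificity if the native tail inhibits and the scramble matches unfused enzyme.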